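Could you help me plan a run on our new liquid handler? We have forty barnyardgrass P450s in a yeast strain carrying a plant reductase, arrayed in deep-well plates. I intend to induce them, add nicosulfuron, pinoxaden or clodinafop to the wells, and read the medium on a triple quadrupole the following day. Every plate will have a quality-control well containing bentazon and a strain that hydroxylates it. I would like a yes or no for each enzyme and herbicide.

Split the screen by herbicide, because a single format could lose real hits. Nicosulfuron can go undetectably metabolized or untouched in cultures whose microsomes hydroxylate it well. Pinoxaden and clodinafop can give products in cultures and none in microsomes. The causes are not established, and automation removes neither problem.

1. Give each herbicide its own positive control in every format you use. Maize CYP81A9 serves for nicosulfuron. Your bentazon well could pass while every nicosulfuron hit was missed.
2. Move the nicosulfuron arm to microsomes. Grow dense induced cultures, break them cold with beads, clear at 10,000 × g, and collect membranes at 100,000 × g.
3. Have the robot dispense 100 µL reactions holding 250 µg protein and 200 µM herbicide in 50 mM Tris-HCl, pH 7.5. Keep that concentration, since binding can be weak. Reserve wells for empty-vector membranes and for reactions without NADPH.
4. Start with 1 mM NADPH and hold at 28 °C for 20 minutes. Run a second plate for up to 120 minutes to catch slow enzymes.
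5. Quench with 100 µL acetonitrile:hydrochloric acid (99:1), spin, and inject 5 µL. Stagger the batches, because nicosulfuron hydrolyzes while queuing in acid.
6. Monitor positive precursors at m/z 411 and 427. Hits must depend on NADPH and exceed background. Confirm their accurate mass and fragmentation on a high-resolution instrument.
7. Keep pinoxaden and clodinafop in your culture plates for 24 hours, with herbicide-fed empty-vector wells for comparison. Expect any product peaks to be small. If you also try these two on spare microsomes, a blank there still needs the culture result, however well the protein is expressed.

Finally, allow a third answer in your spreadsheet. When the matching positive control fails or is unavailable, enter a blank well as "unresolved."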